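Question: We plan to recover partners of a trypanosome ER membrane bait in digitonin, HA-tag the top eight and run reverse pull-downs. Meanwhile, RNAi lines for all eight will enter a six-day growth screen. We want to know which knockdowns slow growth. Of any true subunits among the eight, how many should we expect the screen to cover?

Best answer: This resembles a pipeline with a pass-or-fail gate, where unusual true cases get lost. Real subunits can co-precipitate in just one direction, so demanding both can shorten a list. But that requires somebody to discard the failures, and all eight of yours get RNAi lines. Every true subunit among them will be covered, so proceed as planned.

Assigning membership would be a separate job. Labs report mixed results with reverse pull-downs, so check any such claim by native co-migration, with untagged cells to expose anti-HA background and less detergent if a band is missing. Your growth screen needs none of that, because no failed pull-down vetoes a candidate.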